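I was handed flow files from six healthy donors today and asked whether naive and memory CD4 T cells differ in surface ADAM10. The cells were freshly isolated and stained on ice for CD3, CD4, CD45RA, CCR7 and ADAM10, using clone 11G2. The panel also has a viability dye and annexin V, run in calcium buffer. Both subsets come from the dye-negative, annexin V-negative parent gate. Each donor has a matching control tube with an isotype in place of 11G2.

My first question is whether 11G2 can see ADAM10 equally well in both groups. It can badly underread apoptotic T cells, probably because exposed phosphatidylserine brings its epitope too near the membrane. That would matter if one subset exposed the lipid and the other did not. Here both come from the annexin V-negative gate, so I can compare the staining in the normal way.

I'll check compensation, select singlets and keep the existing parent gate. Within CD3-positive, CD4-positive cells, I'll define naive cells as CD45RA-positive and CCR7-positive, and memory cells as CD45RA-negative. For each subset, I'll take the median 11G2 fluorescence and subtract that subset's own isotype median. Dividing the corrected memory value by the corrected naive value gives me one ratio per donor.

Then I'll plot the six ratios and report their geometric mean, with a 95% confidence interval calculated on the log scale. I can call this relative surface ADAM10 per cell, and I see no reason to request another assay.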